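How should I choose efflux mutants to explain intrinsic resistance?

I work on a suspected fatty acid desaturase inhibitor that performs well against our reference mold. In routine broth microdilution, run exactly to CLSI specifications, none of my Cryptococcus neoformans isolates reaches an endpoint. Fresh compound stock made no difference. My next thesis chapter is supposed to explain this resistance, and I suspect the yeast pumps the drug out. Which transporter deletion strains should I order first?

What stands out is that CLSI specifications put your plates in ambient air. That means about 0.04% CO2, compared with roughly 5% in tissue. CO2 remodels cryptococcal membranes, and an inhibitor of unsaturated fatty acid synthesis can fail in air yet work at the host level. Before buying mutants, find out whether the resistance persists there.

1. Make two identical plates in RPMI 1640 with 165 mM MOPS at pH 7. Use twofold dilutions, such as 0.125–64 µg/mL if the compound stays dissolved. Leave out serum and Tween 80, since both supply fatty acids.
2. Inoculate both from a single suspension to 1,000 cells/mL in 200 µL per well. Include drug-free wells and a fluconazole series as a comparator, then apply gas-permeable seals.
3. **Put one plate in air and the other in 5% CO2.** Hold both at 35°C for 72 hours. Check the CO2 incubator, because many are set to 37°C.
4. Confirm that the pH held and the controls grew adequately, since CO2 alone slows some isolates.
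5. Record the lowest concentration giving complete visual inhibition, judged against controls from the same atmosphere. This is your MIC.
6. Divide each isolate's air MIC by its CO2 MIC, and trust a reproducible ratio of at least four. An off-scale air value makes that ratio a lower bound.
7. If activity appears, run an oleic acid checkerboard in CO2. Rescue supports the pathway, although it neither identifies the target nor disqualifies the compound.

Report both MICs with their conditions. If potency in CO2 approaches that against your mold, keep Cryptococcus as a target and rethink the chapter. If both atmospheres are negative, your resistance question has firmer footing.

The evidence amounts to one inhibitor and earlier triazole work, and the membrane explanation is unproven, so let your own plates decide.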